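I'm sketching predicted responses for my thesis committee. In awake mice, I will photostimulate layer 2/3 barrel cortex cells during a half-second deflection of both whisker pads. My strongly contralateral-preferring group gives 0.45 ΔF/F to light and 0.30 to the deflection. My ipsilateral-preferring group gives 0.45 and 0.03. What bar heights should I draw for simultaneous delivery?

Draw the contralateral group at the full sum, 0.45 + 0.30 = 0.75 ΔF/F. Draw the ipsilateral group about 0.1 below its sum, at 0.38, and apply the same subtraction to any untuned cells.

Although whisker input recruits strong inhibition, neurons that it drives well still add their responses about linearly. Lowering both bars would understate the first, while simply adding would overstate the second. Label the 0.1 as tentative, and test it with interleaved trials by comparing each group's combined response with its summed separate responses.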